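Watch a kinesin motor make unusually long runs while pulling DNA, and you might say that it grips its track better. Probably it doesn't. The bulky cargo seems to keep it nearby after it lets go, so that it reattaches and several runs look like one.

Now take fission yeast lacking Pxl1, which anchors the division ring. Put a fluorescent tag on their wall enzyme Bgs1, and they divide more accurately, so Pxl1 looks less important than it is. The mechanisms differ, but both times an accessory changes the behaviour being measured.

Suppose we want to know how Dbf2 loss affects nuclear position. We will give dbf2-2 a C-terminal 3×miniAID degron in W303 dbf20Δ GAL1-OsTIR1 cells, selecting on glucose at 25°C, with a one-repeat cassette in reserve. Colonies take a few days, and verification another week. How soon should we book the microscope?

Notice that our calendar depends on a compromised protein accepting an accessory. Extra bulk shifts interactions, and where nothing else can do the job, a small loss can be decisive. The degron is our cargo, and the doubly mutant strain is our sensitive background. Those examples can't give you the direction, but here it's known: the cells die, probably from too little kinase activity. Our booking would arrive without a strain.

The reserve cassette won't save the schedule, because one repeat is as lethal as three, even with degradation never induced. Allow time for an earlier construction. Bring in dominant CDC14-TAB6-1, which partly bypasses Dbf2 by loosening Cdc14's nucleolar tether, and then add the three repeats. Book once your clones grow without induction and stop on galactose plus auxin.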